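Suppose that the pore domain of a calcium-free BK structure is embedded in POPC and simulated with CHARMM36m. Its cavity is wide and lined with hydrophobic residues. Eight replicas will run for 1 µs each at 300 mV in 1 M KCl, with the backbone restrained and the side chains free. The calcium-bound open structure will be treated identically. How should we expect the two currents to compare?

Too few ion crossings is the usual worry, but eight microseconds at this voltage and salt concentration is ample to detect an open BK pore. More significant is that part of the system is held still while we measure something that depends on its shape. A constrained model can report only on the shapes allowed to it. If the behaviour of interest needs a forbidden movement, every replica will miss it.

Here the movement is a slight drawing together of the inner helices, which turns hydrophobic side chains inward and drives water from the cavity. Ions then struggle to pass, although a gap remains. Free side chains cannot accomplish this on a fixed backbone. Expect two wet cavities and similar currents, inviting the false conclusion that the calcium-free pore stays open.

Because backbone restraints can make a non-conducting channel conduct, use them only for about 50 ns of equilibration, while the cavity fills. Then remove all protein position restraints from both structures and run at least 200 ns without voltage, continuing until water counts and distances between opposite inner helices plateau. Check that the tetramer is intact and that any compaction is modest, reproducible and absent from the open control. Now run the eight replicas unrestrained, expecting the calcium-free pore to lose most of its water and carry roughly a tenth of the open current.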